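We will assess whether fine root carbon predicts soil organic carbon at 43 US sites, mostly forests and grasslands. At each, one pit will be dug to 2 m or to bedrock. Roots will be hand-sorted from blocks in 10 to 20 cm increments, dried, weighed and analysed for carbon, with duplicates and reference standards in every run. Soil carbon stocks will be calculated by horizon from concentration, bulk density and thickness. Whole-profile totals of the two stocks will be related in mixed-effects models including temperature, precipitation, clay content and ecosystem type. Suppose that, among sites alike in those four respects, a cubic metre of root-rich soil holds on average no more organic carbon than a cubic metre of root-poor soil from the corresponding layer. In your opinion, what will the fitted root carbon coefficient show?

I start with what the coefficient responds to: carbon per square metre of ground, summed over whatever depth was dug. If root-rich soil is no richer per cubic metre, could the totals still rise together? They could, because a deeper pit adds to both, and none of the four covariates measures depth.

For that to matter, depth must explain a fair share of the variation in both totals. It can for soil carbon, but fine roots crowd near the surface. Roughly, stopping at 1 m instead of 2 m might lose a quarter of the soil carbon but a tenth or less of the roots, while root stocks commonly differ severalfold between sites. If depth correlated at about 0.15 with roots and 0.4 with soil carbon, it would induce a correlation near 0.06, well below the 0.3 or so detectable with 43 sites. A convincing false slope would need many pits ending within the main rooting zone, at a few tens of centimetres, which seems unlikely across ordinary forests and grasslands.

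I therefore expect a coefficient near zero, nudged slightly positive, with a confidence interval spanning zero. Adding pit depth to the model, or refitting over a common depth, would show the size of that nudge.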